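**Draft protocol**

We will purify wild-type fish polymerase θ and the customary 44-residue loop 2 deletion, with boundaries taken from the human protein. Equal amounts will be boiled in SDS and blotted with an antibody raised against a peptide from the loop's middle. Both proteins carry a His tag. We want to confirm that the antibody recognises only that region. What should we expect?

**Comments**

A deletion can disable several functions at once, making its intended target seem too important. This one removes a primer-binding hinge arginine, whose restoration alone rescues hairpin extension. To mislead, however, that loss must affect the readout. Your mutant will be a poor polymerase, but denatured protein needs no primer contact to bind an antibody. A specific antibody should detect only wild type, so keep the published boundaries.

1. Load equal amounts on duplicate blots.
2. Probe one with the loop antibody and the other for the tag.
3. Accept specificity if both proteins show the tag and only wild type shows the loop signal.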